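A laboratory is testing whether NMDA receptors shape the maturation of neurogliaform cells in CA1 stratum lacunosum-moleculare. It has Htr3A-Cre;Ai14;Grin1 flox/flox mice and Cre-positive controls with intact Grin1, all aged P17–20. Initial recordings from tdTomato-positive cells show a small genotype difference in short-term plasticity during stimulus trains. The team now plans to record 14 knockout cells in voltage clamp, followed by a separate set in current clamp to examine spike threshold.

Question 1. Will 14 red cells provide 14 knockouts?

No. With this driver, expect about a quarter to have no synaptic NMDA current, a quarter to have reduced NMDA/AMPA ratios, and half to keep ratios above 1. Loss does not improve between roughly one and three weeks of age. Nkx2.1-Cre gives nearly complete loss with the same allele, so each driver needs its own calibration.

Divide the number needed by the affected fraction. The team needs about 14/0.5 = 28 recordings for hypofunctional cells, or 14/0.25 = 56 for nulls. The evidence for these fractions is limited, so a pilot should update them.

Question 2. How should the cells be classified and compared?

In every cell, block GABA receptors and measure peak AMPA current at −70 mV. Collect the trains, block AMPA receptors, and measure peak NMDA current at +50 mV with the original stimulus. Divide NMDA by AMPA, confirming a subset with AP5. Inspect absolute NMDA currents too, because receptor loss can double AMPA currents. The ratio describes function and does not prove genotype.

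Set the cutoff at the lower limit of controls matched for age and lineage, probably near 1. Plot plasticity against ratio, showing the full control range, and analyze each side separately. Pooling could halve the effect.

Use the escapers above the cutoff and unlabeled neurogliaform cells as controls within mutant slices. If both resemble wild type while low-ratio cells differ, the effect is probably cell autonomous. A shared shift suggests a network effect.

Question 3. What can replace the ratio in current clamp?

Use a proxy calibrated in cells with both measurements. A spontaneous excitatory event rate above the control maximum, roughly 4 Hz in juveniles, is a reasonable candidate. The team can then test spike threshold, but cannot test event rate in cells selected by that rate.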